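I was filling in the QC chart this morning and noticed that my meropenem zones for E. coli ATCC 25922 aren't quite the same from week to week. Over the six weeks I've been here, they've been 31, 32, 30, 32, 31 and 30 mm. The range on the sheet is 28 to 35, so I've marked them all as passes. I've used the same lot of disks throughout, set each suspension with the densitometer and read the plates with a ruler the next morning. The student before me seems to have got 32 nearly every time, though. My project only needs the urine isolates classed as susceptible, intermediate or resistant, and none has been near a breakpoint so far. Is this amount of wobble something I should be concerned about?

No, that's normal variation, and you were right to mark them as passes. Your zones are all within 1 mm of 31, near the middle of the range, with no drift. Small differences in agar depth, inoculum and judging the zone edge easily account for that. The previous student's run of 32s may just reflect how they read or rounded, and with no isolates near a breakpoint, a millimetre won't change your categories.

Carry on as you are. You'd only need to investigate if a zone fell outside 28 to 35 mm or the readings began moving steadily in one direction.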